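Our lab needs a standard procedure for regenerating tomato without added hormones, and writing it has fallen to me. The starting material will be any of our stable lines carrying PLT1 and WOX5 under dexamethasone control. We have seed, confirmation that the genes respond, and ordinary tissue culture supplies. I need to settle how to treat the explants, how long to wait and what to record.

The choice that matters most is how the dexamethasone reaches the tissue. Adding 10 µM to the medium is easiest, and within a month the explants would look wonderfully productive. However, that mass of embryo-like structures arrests while still globular. My procedure will induce a small area from an alginate bead, trading numbers for embryos that can grow into plants.

First, I make the beads by dispensing sterile 1.6% alginate, 10 µl at a time, into an excess of 1% calcium chloride. Next, I equilibrate them for longer than an hour in pH 5.8 liquid Murashige and Skoog medium with vitamins, sucrose at 20 g/l and MES at 0.5 g/l. I then repeat the equilibration with 10 µM dexamethasone in that solution.

For explants, I cut young cotyledons or first true leaves and lay them on medium that has neither dexamethasone nor hormones. The bead goes on the upper, adaxial side. At around four weeks I inspect for embryos. I harvest each at the cotyledonary stage and continue its culture without inducer, budgeting some eleven weeks from induction to shoots.

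I should mark three settings as guesses: loading for two hours in excess solution, using one bead per explant, and leaving it until embryos are visible. Unresponsive explants would prompt me to renew the beads. Packed, arrested globules would prompt a shorter exposure or a weaker load.

The record sheet will ask for cotyledonary embryos and rooted plants per explant. Tallying globular structures would make the failing treatment look best. Because the benefit has no measured conversion rate behind it, we will run beads with solvent alone and a few explants on dexamethasone medium alongside.

I will not claim a mechanism. Competition and excessive expression are both unproven, and a bead lowers the total dose as well as confining it. Weaker or briefer induction through the medium is untested in these lines. Nor will I promise that this recovers new transformants efficiently.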